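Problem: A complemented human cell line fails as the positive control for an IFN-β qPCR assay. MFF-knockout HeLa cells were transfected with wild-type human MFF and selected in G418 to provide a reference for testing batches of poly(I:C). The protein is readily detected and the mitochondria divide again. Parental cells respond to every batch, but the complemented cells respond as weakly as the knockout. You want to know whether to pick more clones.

Check MFF phosphorylation before picking more clones. Stable wild-type MFF may be excessively phosphorylated at its AMPK site, which favors fission at the expense of MAVS signaling. Clones chosen for expression or mitochondrial shape could all share that fault. This behavior is known only from limited work in mouse fibroblasts, so test it in your cells.

Find the residue in your isoform that matches mouse serine 146. Blot for phosphorylated and total MFF, divide the first signal by the second, and compare with parental cells. Two hours of 2 mM AICAR or 20 µM compound C normally gives high and low references, but confirm the shift, since HeLa cells lack LKB1 and may respond poorly to AICAR.

Next, transfect the knockout with wild-type MFF without selection. Stimulate about a day later and measure IFN-β mRNA after eight hours, including empty-vector and unstimulated wells.

If this rescues and the selected line has a high ratio, rebuild the reference with the serine changed to alanine. That line will lack normal AMPK regulation of MFF.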